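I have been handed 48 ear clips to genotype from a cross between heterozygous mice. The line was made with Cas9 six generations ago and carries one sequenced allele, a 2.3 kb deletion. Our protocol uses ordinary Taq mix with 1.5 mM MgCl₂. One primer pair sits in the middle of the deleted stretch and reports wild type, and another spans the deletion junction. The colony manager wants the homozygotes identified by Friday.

Can I believe a wild-type band here? I would doubt it if the primer had to tell wild type from an indel of a few bases at the cut. Taq can extend such a mismatched primer at 1.5 mM MgCl₂, making a homozygous mutant look heterozygous. I would then try both hotter annealing and roughly 0.8–1.0 mM magnesium on known mutants, checking for myself because labs differ on whether heat is enough.

But this allele has lost both wild-type primer sites entirely, so there is no near match at the locus to extend. These pups also inherit a single sequenced mutation, so I have no founder's mixture of unknown indels to consider. A titration would gain me nothing.

I will run the protocol as written, including a known wild type, a heterozygous parent and water. A junction band alone means homozygous mutant, both bands mean heterozygous, and the internal band alone means wild type. Any clip giving neither band gets repeated. Then the list can go to the manager.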